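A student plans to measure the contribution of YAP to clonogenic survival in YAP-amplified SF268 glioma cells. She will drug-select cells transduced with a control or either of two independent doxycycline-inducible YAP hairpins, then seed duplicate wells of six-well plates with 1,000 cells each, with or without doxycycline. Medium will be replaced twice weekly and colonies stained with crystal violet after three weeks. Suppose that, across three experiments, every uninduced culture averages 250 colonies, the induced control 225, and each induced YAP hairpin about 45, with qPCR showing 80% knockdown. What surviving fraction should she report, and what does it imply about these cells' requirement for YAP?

A clonogenic assay measures the ability of single cells to keep dividing, and surviving fraction is treated plating efficiency divided by untreated plating efficiency. Uninduced cells plate at 25%, so each YAP hairpin gives 45/250 = 0.18, while the induced control gives 225/250 = 0.90. She should report a surviving fraction of 0.20 after correcting for doxycycline and control hairpin induction.

Off-target silencing is an unlikely explanation, because two independent sequences would each have to hit unintended genes and cause the same fivefold loss, and both demonstrably reduce YAP. SF268 cells therefore depend strongly on YAP for clonogenic growth, with 80% knockdown preventing about 80% of colonies, whether through death or arrest.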